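A geneticist might assume that human cutoffs for calling sex from X-chromosome coverage will serve for sheep. On one sheep reference, possibly because it is incomplete, typical females fall short and go unassigned. The cutoffs need resetting.

Likewise, programs that count membrane-spanning helices can score well on mixed proteins yet stumble within one family, for reasons unknown. They need testing on known family members. In both cases, a calibration fails outside its original population.

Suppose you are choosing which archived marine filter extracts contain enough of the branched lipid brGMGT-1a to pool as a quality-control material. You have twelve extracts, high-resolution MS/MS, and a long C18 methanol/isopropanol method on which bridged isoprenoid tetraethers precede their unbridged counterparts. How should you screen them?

The available retention rule also comes from another population, and will project its habits onto your target. Isoprenoids stand where the humans and mixed proteins did. Following them, you would search too early and reject useful extracts.

For unknown reasons, brGMGT-1a trails brGDGT-1a, giving two maxima about 0.4 and 0.7 minutes later.

1. Measure these offsets on your gradient with a characterised extract.
2. In each sample, locate brGDGT-1a at m/z 1022.010.
3. Extract 1019.994 within 3 ppm, checking the next minute first.
4. Confirm suppressed alkyl-chain loss by MS/MS, to exclude the isomer brGDGT-1b.
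5. Rank extracts by both peaks' combined area, normalised to an internal standard.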